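Plasma with no albumin in it can still carry a fatty-acid-tagged oligonucleotide drug in an albumin-sized peak. That detail from my reading stays with me. Histidine-rich glycoprotein, similar in size, may be responsible, though this is unconfirmed. Elution position alone cannot name the carrier.

Then there is histone H1, which can lose about 2 kDa to the protease SPRTN and still merge with its uncut band. Cleavage is underestimated unless a dye marks the departing end. Both measurements invite us to see one familiar species where there may be several.

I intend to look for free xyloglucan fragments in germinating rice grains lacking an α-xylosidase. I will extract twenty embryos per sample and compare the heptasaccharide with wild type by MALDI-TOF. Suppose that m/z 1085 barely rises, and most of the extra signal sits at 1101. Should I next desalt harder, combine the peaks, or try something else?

Both of my first ideas presume that 1101 is the potassium adduct, much as one presumes albumin. But a sodium adduct with one more oxygen would sit there too, a reaction product hidden like clipped H1. Combining peaks would credit it to unmodified sugar, and desalting would never convert it to 1085.

Substantial oxidation occurs in germinating xylosidase-deficient Arabidopsis seeds, which is reason enough to test rice before assigning potassium. Respotting with excess sodium should shrink a potassium peak, but a partial drop would leave a mixture possible. My next run will therefore be high-resolution negative-mode LC-MS/MS, looking for deprotonated ions at 1061.341 and 1077.336. No dye is needed, because the added 15.995 Da marks the altered residue itself: at the reducing end, it turns a 120 Da cross-ring loss into 136 Da. If I find that, I will compare each form with wild type separately.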